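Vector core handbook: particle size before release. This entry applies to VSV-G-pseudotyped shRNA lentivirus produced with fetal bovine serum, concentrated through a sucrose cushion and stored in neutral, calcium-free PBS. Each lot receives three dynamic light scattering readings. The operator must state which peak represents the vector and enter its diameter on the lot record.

1. Allow for a main peak around 400-500 nm, because serum-depleted virions self-aggregate. Accepting only 100-150 nm could exclude much of the vector.
2. Measure unfiltered vector, since filters remove clusters.
3. Titrate serum to 10% across several vector dilutions, below pH 7.4. More serum per virion should shift intensity toward 60-100 nm.
4. Confirm that treated aliquots retain their signal above serum blanks after 0.2 µm filtration, because serum scattering can mimic dispersal.
5. Record both states. The evidence for these ranges is limited, so verify them for each formulation.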